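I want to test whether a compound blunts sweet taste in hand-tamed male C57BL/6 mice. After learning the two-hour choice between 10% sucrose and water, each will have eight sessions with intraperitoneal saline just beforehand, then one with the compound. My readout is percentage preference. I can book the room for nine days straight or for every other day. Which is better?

Best answer: You will compare a ratio across sessions, which assumes that its bottom half behaves consistently. When that half changes for reasons of its own, the ratio reports something that never happened. In Fura-2 calcium imaging, for instance, two signals can fade at unequal rates, so their ratio drifts while calcium stays put.

Your bottom half includes water. An unfamiliar injection, even saline, can make tame mice drink more water with little change in sucrose, probably from stress. A lingering or uneven response would depress your baseline, and could hide or imitate blunted taste.

Book the days straight. The extra drinking can persist with alternate-day injections and fades with daily ones, although spacing hasn't been cleanly separated from accumulated experience. Record three or four uninjected sessions first, logging each bottle separately. Give the compound only once water intake after saline has returned to that range, extending the booking if necessary, and keep some mice on saline that day.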